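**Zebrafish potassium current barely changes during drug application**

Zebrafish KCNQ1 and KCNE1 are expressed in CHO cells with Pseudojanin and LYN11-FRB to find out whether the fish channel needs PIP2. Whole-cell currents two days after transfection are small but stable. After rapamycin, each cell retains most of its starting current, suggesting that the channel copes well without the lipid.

**Likely cause:** Pseudojanin is active before recruitment. With its anchor, it can nearly silence a highly PIP2-sensitive channel, a loss that after/before ratios cannot show.

**Fix:** Without rapamycin, record active and phosphatase-dead Pseudojanin groups, both with anchor. Keep fluorescent cells even if their currents are tiny. Divide current by capacitance, then calculate basal inhibition = 1 − (mean active density / mean dead density) at each voltage. Trust the ratios if baselines match. Otherwise, report the loss and apply ratios only to the surviving current. Laboratories report mixed results, so check your own cells.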